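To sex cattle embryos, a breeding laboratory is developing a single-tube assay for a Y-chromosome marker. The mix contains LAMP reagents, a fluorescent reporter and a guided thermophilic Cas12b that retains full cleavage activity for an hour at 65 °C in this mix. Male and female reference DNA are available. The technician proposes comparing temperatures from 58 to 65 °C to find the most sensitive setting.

**1. When should such a scan move below LAMP's usual range?**

It should move when a moderately heat-tolerant nuclease, such as SfaTnpB, shares the tube. Sacrificing amplicon yield then preserves reporter cleavage.

**2. Does that apply here?**

No. This Cas12b remains fully active at 65 °C in the actual mix, so further cooling would slow amplification without rescuing any activity.

**3. What should the technician do?**

Run the proposed gradient with diluted male DNA, female DNA and blanks. Choose the temperature that consistently detects the least male DNA within a fixed time while both controls stay negative.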